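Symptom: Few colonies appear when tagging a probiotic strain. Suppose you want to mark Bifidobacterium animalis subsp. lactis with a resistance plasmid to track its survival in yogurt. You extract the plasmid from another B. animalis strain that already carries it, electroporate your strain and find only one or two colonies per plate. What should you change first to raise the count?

Change where the plasmid is made before simply adding more. In B. longum DSM 20219, DNA from a fellow member of the species transforms worse than unmethylated DNA, and your donor could be doing likewise.

Switch to your own strain's restriction-deficient derivative if available. Otherwise, try a dam⁻ dcm⁻ E. coli preparation. Run it beside the current stock and ordinary E. coli plasmid in triplicate, using one cell batch, equal gel-checked amounts and a no-DNA control. Use the obvious winner, or the handiest if they are level. If all stay low, test a small plasmid with the same replicon and marker next.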